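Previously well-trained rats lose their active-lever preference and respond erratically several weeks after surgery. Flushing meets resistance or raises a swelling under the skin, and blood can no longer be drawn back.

The catheters have most likely failed, so the rats are no longer getting a reliable intravenous dose. Swelling on flushing means a leak under the skin, usually from split tubing, a detached port connection or a tip that has left the vein. Resistance without swelling suggests a clot, fibrin sheath or kink.

Stop sessions for those rats and don't force the flush. A bleb at the back points to the port, while one at the neck points to the vein entry. If there is no swelling, test with a short-acting anesthetic through the line, such as about 0.1 mL of 10 mg/mL methohexital for an adult. Loss of muscle tone within a few seconds confirms patency, whereas failure to draw blood alone proves little. Have the vet see any persistent swelling, heat or discharge, which could mean infection.

An accessible leak can sometimes be repaired, and gentle flushing with heparinized saline may clear a partial blockage. Otherwise, recatheterize the other jugular or a femoral vein if your protocol allows, give five to seven days of recovery, and re-establish baseline. Responding usually returns quickly. Flag all data since the last confirmed patency, and remove rats that can't be repaired.

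For the next cohort, flush daily with about 30 U/mL heparinized saline, test weekly, and examine failed catheters at necropsy to find the weak point.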